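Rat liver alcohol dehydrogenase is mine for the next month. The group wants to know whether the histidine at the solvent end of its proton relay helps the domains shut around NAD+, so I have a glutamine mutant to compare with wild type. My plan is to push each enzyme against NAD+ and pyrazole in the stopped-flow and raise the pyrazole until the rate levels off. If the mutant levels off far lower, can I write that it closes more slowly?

Not from that alone. My signal appears when the ternary complex forms, so any step on the way could set the plateau. Extra pyrazole speeds binding but does nothing for a later first-order step. In horse liver H51Q with NAD+, a ligand-specific step holds the limiting rate with pyrazole about 30-fold below that with trifluoroethanol, mimicking a large closure defect. Whether the rat mutant does this is unsettled, so I'll treat a slow pyrazole rate as unassigned.

What I need most is a chemically different trap, since the constants for a step before trapping cannot depend on which trap comes next.

1. I'll run both proteins at 25 °C under nitrogen, in 33 mM sodium sulfate and 0.25 mM EDTA, at matched pH near 8.
2. For pyrazole, I'll cross 2–20 mM trap with 0.047–1.8 mM NAD+, using about 11 µM sites and reading at 293 nm.
3. For trifluoroethanol, I'll cover 4–30 mM, again varying NAD+, with 2 µM sites. I'll excite protein fluorescence at 290–295 nm and collect at 320–340 nm.
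4. Each trace gets an exponential plus a linear term. Limiting rates come from a sequential equation for pyrazole and a ping-pong equation for trifluoroethanol.
5. I'll fit globally with the slow step before trap binding and then after it, discarding models that need very different pre-trapping constants for the two ligands.
6. I'll take closure from the global fit of the fast trap's fluorescence and call it model-dependent, since such data can also fit without closure before trapping.

A defect that survives the switch would send me to caprate, which need not deprotonate, at 0.06–0.28 mM by fluorescence. If the rat protein behaves like the horse one, though, most of the defect will vanish with trifluoroethanol, and I'll stop assigning it to closure before trapping. I'm booking instrument time for both concentration series on both proteins.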